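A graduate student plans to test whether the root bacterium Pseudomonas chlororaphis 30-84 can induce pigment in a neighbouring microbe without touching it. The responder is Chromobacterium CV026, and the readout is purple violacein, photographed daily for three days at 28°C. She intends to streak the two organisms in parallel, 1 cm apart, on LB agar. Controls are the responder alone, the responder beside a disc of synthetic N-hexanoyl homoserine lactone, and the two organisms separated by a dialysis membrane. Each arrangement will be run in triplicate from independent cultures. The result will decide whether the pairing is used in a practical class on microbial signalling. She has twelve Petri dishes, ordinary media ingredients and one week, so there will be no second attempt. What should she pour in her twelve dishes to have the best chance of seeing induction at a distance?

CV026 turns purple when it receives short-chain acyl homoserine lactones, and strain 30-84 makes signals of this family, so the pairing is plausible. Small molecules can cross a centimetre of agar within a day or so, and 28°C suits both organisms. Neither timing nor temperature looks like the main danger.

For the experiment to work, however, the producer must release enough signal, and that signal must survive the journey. Could a rich medium spoil either step? It could if the signal were scarce and a thick growth of responder left too little for each cell, or if a single dose had to last for days while the ageing culture turned the agar alkaline and opened the lactone ring.

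Neither describes this pairing. Quorum signals accumulate as the producer becomes crowded, so good growth helps, and a living streak keeps replacing what is lost. CV026 is a sensitive reporter for a system that normally operates in dense populations, and more responding cells make the purple easier to see. LB starts near neutral and supplies the tryptophan from which violacein is built. The pigment also persists once made, so later alkalinity should not erase an early response.

Four arrangements in triplicate already use every dish, and trying other recipes would cost her controls or replicates for little likely gain. She should pour ordinary LB agar in all twelve and proceed as planned, looking for purple first along the edge facing the Pseudomonas.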